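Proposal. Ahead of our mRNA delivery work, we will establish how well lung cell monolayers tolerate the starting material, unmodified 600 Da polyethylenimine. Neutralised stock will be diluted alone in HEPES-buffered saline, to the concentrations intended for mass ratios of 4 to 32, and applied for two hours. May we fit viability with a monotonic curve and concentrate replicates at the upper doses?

Review. The polymer's alkalinity is no concern, as the stock is neutralised. I did pause at the assumption that less material means less harm, which can fail when dilution of a carrier lets particles clump. Lipid-modified polycations at low ratios to RNA can aggregate despite full loading and high charge, and probably settle onto cells, increasing both expression and death.

That needs complexes, and this experiment has none. There is no RNA to bind, and the unmodified polymer is freely soluble, so lowering its concentration simply lowers exposure.

Proceed as proposed. Use twofold steps with a saline-only control, put the extra replicates at the upper doses, and fit the usual monotonic curve to estimate the tolerated concentration.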